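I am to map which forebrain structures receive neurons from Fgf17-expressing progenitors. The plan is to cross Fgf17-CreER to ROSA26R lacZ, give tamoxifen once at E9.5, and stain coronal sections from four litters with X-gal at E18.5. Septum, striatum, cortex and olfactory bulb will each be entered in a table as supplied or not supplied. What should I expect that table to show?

My two possible entries rest on unequal evidence, since one records a signal and the other only its lack. An inherited label is visible if the ancestor was marked and the descendant still displays the mark. Failure at either stage looks exactly like having no descendants there.

Here, one pulse marks cells roughly 12 to 48 hours later, and lacZ must then be expressed in their neuronal offspring at E18.5. So I expect a list of recipients that may be too short. I could end up assigning a structure to some other source when my progenitors do supply it.

A blank ROSA26R region won't establish that no neurons arrived. Recombination comes first, because with suitable drivers this reporter labels most adult forebrain neurons. I'll confirm that Cre is active before the neurons are born, make sure any neomycin cassette has been removed, and compare pulses at E8.5, E9.5 and E10.5.

ROSA26R also appears to miss some neurons in Fgf17 and Fgf8 lineages, even before birth, for unknown reasons. The evidence is qualitative and labs' results differ, so I need to test my own cross. I'll breed the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which reports neurons but misses progenitors, and compare at E18.5 with matched tamoxifen and section levels. Label found only with Tau would point to a ROSA26R false negative. Regions blank with both will go down as "no contribution detected" under those conditions.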